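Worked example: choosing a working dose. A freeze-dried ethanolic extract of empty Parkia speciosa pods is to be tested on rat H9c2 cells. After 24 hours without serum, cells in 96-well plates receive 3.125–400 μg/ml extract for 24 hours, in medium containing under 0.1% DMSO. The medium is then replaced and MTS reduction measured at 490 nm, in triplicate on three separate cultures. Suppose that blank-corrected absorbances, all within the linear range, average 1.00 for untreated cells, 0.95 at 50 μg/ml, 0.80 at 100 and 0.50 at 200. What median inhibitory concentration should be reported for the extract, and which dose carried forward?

Your absorbances correspond to 95% of the untreated signal at 50 μg/ml, 80% at 100 and 50% at 200. Since they are blank-corrected and within the linear range, the main question is whether anything besides the extract's action on the cells could have produced that pattern.

DMSO can harm cells, and an untreated control does not separate solvent from extract. However, appreciable toxicity over 24 hours generally takes something around 1% or more, and you are below 0.1%. Even in serum-starved cells, I would expect a few percent at most, far short of the halving you see. A matched vehicle control would document this, but is unlikely to move the estimate or the dose choice.

The pods are also rich in polyphenols, which can reduce MTS directly and make damaged cells look healthier. That would matter if the extract were still in the wells during the assay, but you replace the medium first. If roughly 5% of the liquid remained, a 200 μg/ml well would contain only about 10 μg/ml, and a 50 μg/ml well about 2.5. Such carryover is unlikely to conceal substantial toxicity at the lower dose, and the steady fall in signal gives no sign that it dominates at the higher ones.

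I would report an IC50 of about 200 μg/ml, defined as the concentration that halves MTS reduction after 24 hours in serum-starved H9c2 cells, with a fit to the full series supplying the final estimate and its interval. Carry forward 50 μg/ml, the highest tested dose that keeps the signal above the customary 90% of control. The 20% loss at 100 μg/ml is too large for a working dose intended to leave the cells essentially unharmed.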